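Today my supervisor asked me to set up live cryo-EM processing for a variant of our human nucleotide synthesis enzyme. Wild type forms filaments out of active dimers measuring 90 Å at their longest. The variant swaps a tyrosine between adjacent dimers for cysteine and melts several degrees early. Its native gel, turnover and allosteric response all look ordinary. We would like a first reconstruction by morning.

An interface variant can look normal in gels and assays yet freeze almost entirely as free dimers. Dimers can supply the activity, and gel oligomers need not mean filaments in ice. I will give more weight to the tyrosine's location and the early melt, since tracing alone could leave me empty-handed. I will start with 90 Å blobs, a 160 Å box and a larger pick for pairs, without helical symmetry. These warnings are not proof, so I will watch the micrographs and add tracing if filaments turn up.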